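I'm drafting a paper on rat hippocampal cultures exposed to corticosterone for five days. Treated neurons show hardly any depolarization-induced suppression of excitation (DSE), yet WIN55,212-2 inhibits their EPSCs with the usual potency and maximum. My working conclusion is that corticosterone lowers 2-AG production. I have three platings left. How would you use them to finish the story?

Spend them on 2-AG and THC, because CB1 could still be impaired. WIN's high efficacy can preserve even its EC50 when endocannabinoid signaling has almost failed, probably through receptor reserve.

In treated and control sister cultures, run 2-AG at roughly 0.1–10 µM, extending to a plateau, and the partial agonist THC at 0.01–1 µM. Keep WIN as a comparator. Stimulate at 0.1 Hz, since faster rates blunt partial agonists. Fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude) and compare EC50s and maxima, or use two-way ANOVA if responses are too small to fit.

Should 2-AG weaken, retest a submaximal concentration with 1 µM JZL184, confirming that DSE lengthens. A lasting deficit argues against faster breakdown. Assess specificity at A1 receptors using 30 nM capadenoson and 10 nM cyclopentyladenosine.

If both 2-AG and THC lose effect, report reduced CB1 function at excitatory synapses. If all three agonists work normally, your supply explanation gains support. Labs disagree on this pattern, so check that it repeats across your platings.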